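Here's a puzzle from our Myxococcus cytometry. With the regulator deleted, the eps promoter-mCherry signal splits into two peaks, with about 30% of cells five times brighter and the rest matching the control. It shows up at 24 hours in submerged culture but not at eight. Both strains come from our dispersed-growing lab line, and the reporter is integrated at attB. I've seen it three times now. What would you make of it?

My first suspicion is that the bright peak is small clumps. A cytometer counts events, so several ordinary cells stuck together look like one bright cell. If the deletion restores some EPS or cohesion to your dispersed line, aggregates could form by 24 hours on a surface while the single cells still match the control.

In your existing files, backgate the bright events onto scatter, pulse width and area versus height. Clumps should be larger and wider, with roughly normal fluorescence for their size. Long rods make singlet gates imperfect, so also image the exact suspension you run, before and after harder dispersal through a fine needle. Include a reporterless mutant for autofluorescence. If you find clumps of normally fluorescent cells, measure expression per cell by microscopy and follow up the stickiness with agglutination and trypan blue binding assays.

If individual cells really are five times brighter, you have heterogeneous expression, perhaps triggered by surface contact or nutrient depletion. Sample between eight and 24 hours, comparing attached and free cells, and complement the deletion. Then sort and regrow both populations. A reversible switch should regenerate both peaks, whereas inherited brightness suggests a mutation or reporter amplification. If your line disperses because EPS synthesis is blocked, that could itself change the regulator's effect on this promoter, so image the same pair in an EPS-producing background before drawing conclusions about normal biofilms.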